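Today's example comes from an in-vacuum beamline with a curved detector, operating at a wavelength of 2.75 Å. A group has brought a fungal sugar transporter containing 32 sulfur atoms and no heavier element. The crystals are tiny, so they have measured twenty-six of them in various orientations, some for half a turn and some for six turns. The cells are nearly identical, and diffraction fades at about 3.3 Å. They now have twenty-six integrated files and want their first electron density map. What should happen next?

You might expect to scale as usual and throw out the disappointing crystals. But even at this wavelength, the differences between Friedel mates are a few percent at most. Conventional scaling can leave errors of similar size, and repetition does not reliably average them away. Your choice of merging software can therefore separate a solved structure from apparent noise.

So first, put every file on the same indexing convention and feed them all, unmerged and with mates distinct, to phenix.scale_and_merge. It corrects scales locally in reciprocal space and weights each data set with the anomalous signal in mind.

Second, watch minimum_datafile_fraction. At 0.30 it discards the half-turn sweeps. Use about 0.05, checking that this is below the ratio of the smallest observation count to the largest.

Third, resist judging crystals singly. A useful one can have a slightly negative anomalous correlation.

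Fourth, let BLEND group the cells, but do the merging in Phenix, because BLEND would call AIMLESS. Assess each group with phenix.anomalous_signal and SHELXC. The complete collection stays unless a group clearly wins, although truly non-isomorphous crystals must go.

Fifth, be ambitious. Sixtyfold multiplicity sounds generous and may still fall short. Think of several hundred, an overall I/σ well into three figures, and a half-set anomalous correlation around 0.6 or better, all as loose guides. If signal is still lacking, add many low-dose turns from good crystals.

Sixth, take the Phenix output through SHELXC, truncate where d″/σ reaches about 1.3–1.4, and give SHELXD as many as 10,000 tries.

Finally, plot CCall against CCweak. You want an island of high scores away from the main cloud, followed by an interpretable map after density modification.

This procedure has not been widely tested, and we cannot say how XSCALE ranks. On your instrument, merge more than one way and compare.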